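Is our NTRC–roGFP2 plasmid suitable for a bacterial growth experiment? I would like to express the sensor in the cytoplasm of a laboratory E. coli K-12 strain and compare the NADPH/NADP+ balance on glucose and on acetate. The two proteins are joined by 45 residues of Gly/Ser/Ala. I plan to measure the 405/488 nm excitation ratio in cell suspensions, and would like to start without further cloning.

Best answer: Yes, it is suitable. The 45-residue linker causes trouble when this sensor is sent to human mitochondria or plant chloroplasts, where it fails to accumulate and you would use the 30-residue version. Your sensor stays in the E. coli cytoplasm. Both versions express there, and there is no organelle to enter.

Subtract the background from cells without the sensor, calibrate with dithiothreitol and peroxide, and run the usual inactive control with a matching linker. Go ahead and compare your two carbon sources with the plasmid you have.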